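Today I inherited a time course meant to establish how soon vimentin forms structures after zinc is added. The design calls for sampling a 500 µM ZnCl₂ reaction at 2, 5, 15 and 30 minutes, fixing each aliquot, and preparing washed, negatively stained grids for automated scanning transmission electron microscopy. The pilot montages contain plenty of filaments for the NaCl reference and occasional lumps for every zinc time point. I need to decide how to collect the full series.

A grid montage records only what stayed on the grid, and zinc-induced vimentin bundles can be largely absent from grids even after fixation. Poor adsorption or loss during washing is the likely reason, though it is unproven. Changing the detector or collecting more tiles would not recover missing material. Since the bundles are large enough for light microscopy, I should run the reaction on a slide and watch it there, unwashed.

I will prepare 10 µM vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. On the glass, I will mix 5 µL with 5 µL of 1 mM ZnCl₂, start the timer and add a coverslip. Keeping it moist at room temperature, I will photograph wide fields by differential interference contrast at each time point. A slide with 2.5 mM final zinc, read at 15 minutes, will be my positive control, since that concentration is best documented, at least for hamster protein.

I also need slides with zinc alone, protein without salt, and protein in 150 mM NaCl. The last should look blank because single filaments are below optical resolution, so I will keep grids for that reference, with one zinc set for comparison.

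To check assembly independently, I will spin a parallel reaction at 100,000 × g for 30 minutes and compare pellet and supernatant on a gel. To confirm protein in the fibres, I will label vimentin with a tenfold molar excess of FITC for 15 minutes, desalt, mix 1:4 with unlabelled protein, and assemble it for confocal imaging. A separate unlabelled reaction gets 1 mM Zinquin acid before the coverslip to reveal zinc, with excitation near 360 nm and collection at 450–520 nm. If assembly is reversible, 30 minutes in 1 mM TPEN should disorganize the fibres and dim that signal.

My timings will describe when bundles become visible on glass. They will not reveal earlier small intermediates, internal packing, or events at the far lower free zinc levels in cells.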